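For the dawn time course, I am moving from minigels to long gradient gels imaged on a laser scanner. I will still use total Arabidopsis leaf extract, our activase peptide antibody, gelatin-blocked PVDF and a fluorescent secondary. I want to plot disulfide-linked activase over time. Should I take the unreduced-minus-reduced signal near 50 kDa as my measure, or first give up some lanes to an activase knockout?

I'll give up the lanes. A new gel format and scanner leave the sample and antibody unchanged, and omitting reductant strengthens signal at the Rubisco large subunit (RbcL), probably through nonspecific binding. Subtracting the reduced lane would count that increase as complex. Any band overlapping RbcL on a total-protein stain is therefore provisional background. I'll load unreduced knockout and wild type with equal RbcL and see whether the band survives. It goes on my plot only if the knockout lacks it and I have separate evidence that it contains activase.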